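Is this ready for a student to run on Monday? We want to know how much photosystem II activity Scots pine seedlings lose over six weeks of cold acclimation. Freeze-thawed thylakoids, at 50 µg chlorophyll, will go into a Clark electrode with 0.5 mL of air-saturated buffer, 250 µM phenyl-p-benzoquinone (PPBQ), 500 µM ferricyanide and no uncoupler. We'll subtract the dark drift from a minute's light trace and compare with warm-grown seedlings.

The missing uncoupler would bother most readers, but freeze-thawed membranes already leak protons, so you don't need one.

I'm more interested in your blank, which is recorded with the stimulus off. Such a blank corrects only for processes that ignore the stimulus. Anything that switches on alongside the reaction of interest stays in the result, and if your treatment strengthens it, its contribution gets credited to the wrong process.

Here the light starts both oxygen evolution and oxygen uptake, the latter apparently around photosystem I. In pine, uptake persists despite PPBQ and ferricyanide, and is stronger in early spring, when cold coincides with bright light. It's enough to curtail the rise in summer material and turn early-spring traces negative. You would probably underestimate both groups, the cold one more if your treatment acts like early spring, and might declare a working photosystem dead.

So make one change before Monday, and deprive the uptake of its oxygen. Have the student close the filled chamber and bubble nitrogen through a needle until the signal is zero. The thylakoids go in next, in darkness, with the gas still running to remove the oxygen they introduce. Once the reading is back at zero, in about 8–10 seconds, stop the gas, seal without bubbles and promptly give 60 seconds of light. Treat both groups identically, and fit the early linear stretch, before new oxygen feeds much uptake. Run a few matched aliquots in air too, where lower or reversed traces would confirm the interference in your seedlings.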